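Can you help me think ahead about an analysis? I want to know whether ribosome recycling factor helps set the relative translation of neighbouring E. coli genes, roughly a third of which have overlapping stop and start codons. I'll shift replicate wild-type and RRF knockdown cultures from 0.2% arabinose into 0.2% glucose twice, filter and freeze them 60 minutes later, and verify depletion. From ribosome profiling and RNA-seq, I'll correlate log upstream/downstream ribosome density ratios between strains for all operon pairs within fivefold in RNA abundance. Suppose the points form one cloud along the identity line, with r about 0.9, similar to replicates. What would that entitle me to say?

Picture a ribosome in the knockdown after the arabinose disappears. At first it recycles normally, but as growth dilutes RRF, it waits longer at each stop codon and others queue behind it. Filtering and freezing promptly gives the cell no time to replace RRF, so with depletion verified, we are sampling the state we want. If the downstream gene depends on that ribosome being recycled, its translation should change relative to its neighbour's.

Could pooling hide such a change? It could if the responsive pairs were rare, but overlaps make up about a third. As a rough illustration, if our log2 ratios have a standard deviation of 1.5, an r of 0.9 implies scatter of about 0.7 in the differences between strains. A fourfold change would move a third of our points two units off the line, which we couldn't miss. Even twofold should skew and broaden the cloud relative to replicates. A 20 to 30% shift, or a few strongly affected pairs, could still hide.

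Could waiting ribosomes pass for productive ones? Our ribosome leaves a footprint even while queued or drifting past a stop. But those footprints concentrate near gene ends, and to conceal a large effect they would have to replace the lost density across genes of very different lengths. That is unlikely, and trimming roughly 100 nucleotides beside the stops and junctions deals with most of it. Seeing those queues would also confirm that recycling really was limiting.

So we could say that substantial RRF depletion leaves the relative ribosome loading of neighbouring genes largely unchanged, and that RRF is not a major general determinant of their relative translation under these conditions. Plotting the change in ratio against intergenic distance, adjusted for RNA, would put a bound on the overlapping pairs, and we should expect it to be about flat. We couldn't claim that coupling or re-initiation is absent, or that no individual pair needs RRF.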